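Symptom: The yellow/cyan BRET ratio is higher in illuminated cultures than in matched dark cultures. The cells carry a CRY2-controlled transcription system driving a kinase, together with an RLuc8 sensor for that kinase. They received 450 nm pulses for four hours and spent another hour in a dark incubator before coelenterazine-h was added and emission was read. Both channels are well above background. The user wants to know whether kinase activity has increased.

Most people would first compare background-corrected ratios between lit and dark cultures, and that is right here. Light near 440 nm can dim RLuc8 with coelenterazine-h and inflate the ratio, but the effect passes within about two minutes. Recordings made immediately after stimulation therefore call for a 100 ms pulse at 490 nm. These cultures were dark for an hour before they even received substrate. Keep the 450 nm protocol, subtract each channel's background, divide yellow by cyan, and compare replicates. With the usual specificity controls, a reproducible increase indicates greater kinase activity.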